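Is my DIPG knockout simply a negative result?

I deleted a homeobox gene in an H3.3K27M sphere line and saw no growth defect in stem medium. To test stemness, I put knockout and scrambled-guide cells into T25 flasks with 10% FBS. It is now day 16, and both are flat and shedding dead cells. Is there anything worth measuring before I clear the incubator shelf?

Keep those flasks in serum until week four or five, then count floating spheres in ten random fields each. Both genotypes commonly flatten and die back. Only afterward may rare control cells rebuild spheres, so day 16 can conceal an all-or-none difference. Meanwhile, feed by half changes, put the floaters back, and don't split. For any later blot, lyse spheres and attached cells separately, because attached controls can turn the gene off and pass for knockouts. Not every line rebounds, so if your controls stay flat for months, this test can't decide.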